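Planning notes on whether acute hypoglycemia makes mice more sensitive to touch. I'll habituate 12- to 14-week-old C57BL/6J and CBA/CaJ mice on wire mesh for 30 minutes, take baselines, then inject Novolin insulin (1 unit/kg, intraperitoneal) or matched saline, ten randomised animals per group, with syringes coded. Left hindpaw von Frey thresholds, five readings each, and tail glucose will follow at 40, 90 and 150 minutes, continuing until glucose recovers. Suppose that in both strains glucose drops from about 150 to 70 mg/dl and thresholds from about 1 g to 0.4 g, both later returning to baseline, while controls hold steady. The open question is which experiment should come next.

A fall from 1 g to 0.4 g that reverses in both strains would convince me that the insulin injection does something. Could repeated probing and tail sampling account for it? They would have to lower thresholds by more than half while leaving identically handled controls steady, so I can dismiss that. Sluggishness from low glucose doesn't worry me either, since 70 mg/dl is fairly mild and weakness should raise withdrawal thresholds.

What I haven't separated is low glucose from insulin itself. Sensory neurons carry insulin receptors, and insulin exposure and hypoglycemia come and go over overlapping periods. Recovery therefore fits either cause, and a second strain doesn't distinguish them. A halving of glucose seems the likelier driver, but a direct insulin effect is plausible enough that I would test it before pursuing spinal mechanisms or treatments.

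So next I'll give the same insulin dose while preventing the glucose fall. One strain will do, with four groups: saline, insulin, insulin plus glucose, and glucose alone. I'll pilot the glucose schedule to hold levels near 150 mg/dl, checking before 40 minutes too, because a single bolus could overshoot and then wear off. Injection numbers, volumes and sampling will match across groups, with the same von Frey times. I expect glucose replacement to prevent the hypersensitivity, which would show that the glucose fall is required. If thresholds still reach about 0.4 g at normal glucose, I'll pursue insulin signalling instead.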